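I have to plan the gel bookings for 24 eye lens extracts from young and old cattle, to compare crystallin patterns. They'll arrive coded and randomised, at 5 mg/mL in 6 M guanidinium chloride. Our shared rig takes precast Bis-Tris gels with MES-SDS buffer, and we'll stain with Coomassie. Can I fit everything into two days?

Confounding age with gel batch would be the standard concern, but randomisation covers it.

My schedule hinges on a storage solvent that curdles with the running detergent. Where the deposit stays at the entrance and the analyte moves on, clearing it mid-run can replace purifying every sample.

That's probably how guanidinium extracts manage to resolve on Laemmli gels despite precipitating dodecyl sulfate. Assuming failure could commit me to 24 needless cleanups, but lens protein on Bis-Tris is outside what's established.

I'll make the first morning a pilot of direct loading. I'll dilute two extracts with equal volumes of water to 3 M, heat with sample buffer, and load them along with a known protein mixture, with and without guanidinium, in distant lanes. At 80 V, I'll wait until precipitate shows and the dye is in the gel, then switch off, flush the wells and replace the buffer. Even lanes and matching controls would justify running all 24 that way on day two. Otherwise I'll book extra time for ethanol precipitation.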